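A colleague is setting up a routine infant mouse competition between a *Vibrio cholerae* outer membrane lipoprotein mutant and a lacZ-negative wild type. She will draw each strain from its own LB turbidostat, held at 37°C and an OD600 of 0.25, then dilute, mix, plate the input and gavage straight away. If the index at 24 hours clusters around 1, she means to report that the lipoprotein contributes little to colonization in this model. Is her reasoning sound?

A competitive index reflects the state of the cells at dosing. In infant mice, a *V. cholerae* envelope mutant can look nearly normal from a stationary-phase inoculum despite a large defect from a growing one. Her turbidostats, however, keep both strains growing exponentially. Whether the masking comes from a sturdier envelope or from general stress resistance, it needs stationary-phase cells, and she is dosing growing ones. Her reasoning holds. She should divide each output ratio by the input ratio and report a geometric mean near 1 as she intends.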